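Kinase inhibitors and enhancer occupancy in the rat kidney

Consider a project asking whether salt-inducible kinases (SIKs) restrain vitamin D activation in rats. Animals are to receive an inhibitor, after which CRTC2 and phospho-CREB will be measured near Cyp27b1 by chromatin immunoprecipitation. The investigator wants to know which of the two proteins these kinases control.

A drug-versus-vehicle difference includes the effects of any hormone the drug raises. In mice, YKL-05-099 raises parathyroid hormone (PTH), which probably accounts for its severalfold increase in enhancer phospho-CREB. SK-124 recruits CRTC2 with neither increase. Findings vary between laboratories, and the mouse pattern is a reason to check rats directly. Measure serum PTH at 0.5, 1 and 3 hours and at harvest, against the drug's own vehicle at the same times. Begin with SK-124, and assign a response to SIK inhibition only when it also occurs with PTH unchanged.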